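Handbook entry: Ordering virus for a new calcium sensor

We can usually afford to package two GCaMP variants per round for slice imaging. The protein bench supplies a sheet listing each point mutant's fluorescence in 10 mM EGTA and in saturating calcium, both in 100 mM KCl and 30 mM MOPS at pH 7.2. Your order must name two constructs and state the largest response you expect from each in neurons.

1. Keep every candidate for now, because the sheet's buffers lack magnesium. Millimolar Mg²⁺ can raise calcium-free fluorescence severalfold without changing saturated fluorescence. One mutation can greatly alter this effect, so apparent ties may hide large differences in neurons.

2. Read matched protein concentrations with zero and saturating calcium, each with and without 1 mM free Mg²⁺, allowing for chelation. Cytosol contains roughly 0.5–1 mM.

3. Rank by R = Fsaturated/Fcalcium-free with magnesium. Repeat at 0.5 and 2 mM, since your cells' exact level is uncertain.

4. Fit Kd and the Hill coefficient n with magnesium, which can weaken apparent affinity. At resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ) and quote maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Trust ratios between variants most, because cells may deliver half of R − 1 or less.

5. Check saturated brightness, since a sensor with a wide range can still be dim.

6. Before ordering, compare finalists in transfected neurons using ionomycin and electrical stimulation. The magnesium evidence covers few sensors, and gains vary between cell types.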